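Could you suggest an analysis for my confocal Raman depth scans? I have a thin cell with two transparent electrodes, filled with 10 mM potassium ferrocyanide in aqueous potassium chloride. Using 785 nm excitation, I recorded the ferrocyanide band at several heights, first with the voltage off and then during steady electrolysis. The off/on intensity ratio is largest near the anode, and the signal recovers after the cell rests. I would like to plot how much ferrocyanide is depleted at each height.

A confocal signal depends on the refractive index along the path to the focus. When a voltage reorients a liquid crystal, that index changes substantially, so depth comparisons need normalising to a polarisation-insensitive band. Your sample is a dilute, isotropic aqueous solution, whose index barely changes during electrolysis. The focus therefore stays put, and the ordinary ratio will serve.

Subtract the baseline, integrate the ferrocyanide band, and calculate the depleted fraction as 1 − I_on/I_off at each height. Plot it with error bars from repeat scans. The larger ratio near the anode indicates greater depletion there.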